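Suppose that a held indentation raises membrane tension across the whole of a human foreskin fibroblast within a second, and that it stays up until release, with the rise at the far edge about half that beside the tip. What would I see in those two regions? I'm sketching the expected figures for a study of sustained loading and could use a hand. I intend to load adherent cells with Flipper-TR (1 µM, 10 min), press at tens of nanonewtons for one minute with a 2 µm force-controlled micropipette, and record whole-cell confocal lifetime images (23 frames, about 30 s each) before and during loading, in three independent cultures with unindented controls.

Flipper-TR reports lipid packing, and in cell plasma membranes higher tension generally lengthens its lifetime. A rise that arrives within a second and persists would be present for essentially all of a 30 s acquisition, so averaging would preserve it. This takes the 23 frames to be summed into one 30 s image, giving about two images during the hold.

If the experiment misled despite flat unindented controls, the likeliest culprit would be something only pressing does. The tip displaces and bends membrane, changing the mixture of apical, basal and internalised dye in the confocal section. Internal membranes generally have shorter lifetimes, so a modest change in that mixture could rival the local signal. Brief labelling limits internalisation, however, and the distortion should be greatest directly under the tip. Excluding that footprint and comparing matched membrane regions should contain it, while the far edge should be largely unaffected.

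The other possible failure is a real rise too small to resolve. At a rough sensitivity of a few tenths of a nanosecond per mN/m, an increase of 0.1 mN/m gives only tens of picoseconds. Resolving that requires roughly tens of thousands of photons or more per region, which is realistic with pooled pixels, though the thin far edge will be noisier. This limits pixel maps more than regional averages.

The expected figure therefore shows a longer lifetime in both regions, with the far-edge increase roughly half that beside the tip, assuming an approximately linear response. Plot each region's change from its own baseline, since resting composition differs across the cell. Both should be elevated in the first loaded image and remain so in the second, with controls near zero and recovery expected after release. Draw small shifts, provisionally tens of picoseconds, and leave the one-second onset unresolved.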